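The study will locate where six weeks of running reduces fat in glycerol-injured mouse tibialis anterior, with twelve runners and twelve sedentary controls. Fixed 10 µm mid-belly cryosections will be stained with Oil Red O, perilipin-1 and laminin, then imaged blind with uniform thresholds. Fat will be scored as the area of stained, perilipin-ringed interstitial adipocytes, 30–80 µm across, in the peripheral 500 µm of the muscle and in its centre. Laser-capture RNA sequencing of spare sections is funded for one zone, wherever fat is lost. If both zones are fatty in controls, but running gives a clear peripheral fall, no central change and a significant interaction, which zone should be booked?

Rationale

The booking depends on whether a peripheral fall in this score represents adipocytes losing fat within the muscle. Oil Red O alone would be ambiguous, because it also stains droplets inside fibres, which training can alter, and lipid can smear during sectioning. Here, however, each counted object must have a perilipin-1 ring, an interstitial position against laminin and an adipocyte's dimensions. Fibre droplets and loose smears fail those tests. Fat adhering outside the epimysium could vary with dissection, but it is not interstitial, and the laminin outline allows it to be recognised.

Glycerol injury is also uneven, since it follows the spread of an injected bolus. A zone that escaped damage would have little fat to lose and could appear unresponsive for that reason alone. Both zones are fatty in controls, which removes that explanation. Variation in needle placement should add scatter across twelve animals per group without favouring runners, and the significant interaction directly supports a difference between the zonal responses.

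The size window deserves a little more attention. Adipocytes that shrink below 30 µm leave the score, which could exaggerate the fall, but such shrinkage is itself fat loss. Central cells shrinking into the window from above 80 µm could conceal some change, although cells that large should be a minority in mouse muscle. Neither effect would make the centre the better supported choice.

Finally, the tibialis anterior is not radially uniform. Its superficial portion is more glycolytic and its deep portion more oxidative, so a peripheral band includes both and occupies a substantial share of this small muscle. That limits any explanation based on fibre type. It does not misdirect the sampling, because capture will use spare sections of the same muscles and the same zone in which the loss was measured.

The peripheral 500 µm should be booked. Given the stated results, that choice can be made with high confidence, and no further experiment is needed beforehand.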